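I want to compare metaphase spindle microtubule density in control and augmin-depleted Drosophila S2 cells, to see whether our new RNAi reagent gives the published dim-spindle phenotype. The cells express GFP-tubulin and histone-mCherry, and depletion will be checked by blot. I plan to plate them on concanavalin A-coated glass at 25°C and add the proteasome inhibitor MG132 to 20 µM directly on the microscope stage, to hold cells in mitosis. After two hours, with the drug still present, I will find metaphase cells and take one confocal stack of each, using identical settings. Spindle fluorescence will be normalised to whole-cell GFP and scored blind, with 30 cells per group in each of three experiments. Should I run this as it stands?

Let's start with whether the arrest will do what you need. MG132 prevents cyclin B and securin degradation, so cells already in mitosis, or entering it, should stall at metaphase. It's reversible, but you're leaving it on throughout imaging. You also only need 30 cells per group, so even modest accumulation should do. Concanavalin A interferes with cytokinesis by holding cells flat, but you're measuring before that, and 25°C suits S2 cells.

Could the hold erase the phenotype? Extra time might let a slowly assembling spindle catch up. But spindle microtubules turn over in seconds to minutes, so their density depends on continuing nucleation. Augmin supplies much of that by recruiting gamma-tubulin to existing microtubules, and waiting won't replace it. Could the drug rescue augmin itself? With its message knocked down, there should be little new protein to spare from degradation over two hours. Cells will have been arrested for different lengths of time, but that rapid turnover also limits how much their history should matter.

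Then there's the measurement. GFP-tubulin expression varies between cells, and proteasome inhibition might nudge it upwards, but dividing by whole-cell GFP accounts for that. Losing polymer moves tubulin into the cytoplasm, so the numerator should fall while the denominator stays about the same. One stack per cell leaves little opportunity for cumulative bleaching, and the settings are identical.

I also wonder about picking metaphase cells, since severely depleted cells may align their chromosomes poorly. That would tend to understate the effect, but augmin-depleted S2 cells still have centrosomes and can build bipolar spindles, and the histone channel lets you stage them without relying on spindle brightness. You're asking whether the dimming appears, so a somewhat conservative estimate serves. The blot will distinguish poor knockdown from a missing phenotype, and three blindly scored experiments will show whether it repeats.

None of that gives me a reason to alter the design. Yes, run it as it stands.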